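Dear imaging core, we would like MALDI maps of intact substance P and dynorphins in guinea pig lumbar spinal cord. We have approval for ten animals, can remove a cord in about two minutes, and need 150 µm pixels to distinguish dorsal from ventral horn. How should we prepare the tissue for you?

Your targets will leave the animal alongside enzymes that consume them. Such mixtures drift from substrate towards product, sometimes despite chilling: in iced mouse blood, arginine falls and ornithine climbs, probably through arginase. We suspect cord peptidases would similarly leave you with falsely empty regions.

In rat brain, even snap-freezing at one minute loses labile peptides, and heating first protects them. We therefore suggest putting fresh cord straight into our conductive stabilizer at 95 °C, completing the structure-preserving cycle, then freezing and storing at −80 °C.

Since cord may behave differently, pilot this against snap-frozen pieces. If it helps, intact substance P should rise as its 1–9 fragment falls. Brain tolerates the slight distortion at 150 µm, but confirm that the horns remain distinct before heating the rest.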